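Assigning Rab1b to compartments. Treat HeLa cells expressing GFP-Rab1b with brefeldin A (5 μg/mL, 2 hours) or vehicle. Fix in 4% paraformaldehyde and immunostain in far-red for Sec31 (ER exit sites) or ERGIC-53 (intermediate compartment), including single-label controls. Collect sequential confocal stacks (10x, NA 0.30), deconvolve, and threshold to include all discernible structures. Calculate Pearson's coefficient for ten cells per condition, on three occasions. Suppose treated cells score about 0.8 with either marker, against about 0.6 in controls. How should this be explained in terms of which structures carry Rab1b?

Let's start with the sizes involved. Exit sites and intermediate compartment elements are a few hundred nanometres across and about that far apart. At NA 0.30, we get a lateral resolution of roughly 1 µm in green and 1.4 µm in far-red, with an axial resolution of roughly 10 µm or worse. We are therefore merging neighbouring compartments, along with essentially the whole thickness of the cell. Rab1b on either structure would correlate with both markers, and deconvolution cannot close that gap.

Now we ask why the scores would rise. In controls, much of the Rab1b is in a bright Golgi pool that neither marker matches perfectly. Brefeldin A disperses that pool, so after blurring, both channels become broad cytoplasmic patterns that follow cell shape and thickness. An inclusive threshold retains this shared haze. That could readily move a coefficient from 0.6 to 0.8 without recruitment to either compartment. Our single-label controls check bleed-through but would not reveal this effect.

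The likeliest explanation is therefore drug-induced redistribution seen at inadequate resolution, and we cannot tell whether Rab1b is on exit sites, the intermediate compartment, both or neither. We should reimage with a 60x or 63x oil objective near NA 1.4, using roughly 70 nm pixels and 0.2 µm steps. We would then compare correlations within cytoplasmic masks against shifted images and an unrelated cytoplasmic stain, and measure offsets between puncta, moving to super-resolution if they still merge.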